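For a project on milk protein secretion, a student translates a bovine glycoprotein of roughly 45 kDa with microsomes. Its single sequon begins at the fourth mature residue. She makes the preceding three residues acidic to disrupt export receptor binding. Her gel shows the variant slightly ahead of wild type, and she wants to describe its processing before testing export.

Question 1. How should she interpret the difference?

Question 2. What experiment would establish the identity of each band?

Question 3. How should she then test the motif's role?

Answer 1. The usual reading takes glycosylation for granted because the sequon survives, and blames the shift on charge or cleavage. Its flaw is that a sequon need not be used. Acidic residues between a cleavage site and a closely following sequon can leave a correctly cleaved protein without its glycan, about 2–3 kDa lighter. Wild type can acquire that glycan even though its receptor can bind immediately beside the site during synthesis. She must check, however, because the evidence is slight, other laboratories' findings are mixed, and some acidic variants are glycosylated. Poor recognition by oligosaccharyltransferase remains an untested explanation.

Answer 2. She should replace the acceptor asparagine with glutamine in three backgrounds: wild type, her variant, and a cleavage-blocked mutant. These supply a glycan-free reference, a double mutant and an uncleaved reference.

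She examines all five translations with and without proteinase K and assigns only protected products. This excludes untranslocated precursor, whose extra 0.11 kDa per signal residue can imitate a glycan. She runs neighboring lanes until the 17 or 26 kDa marker has run off.

A variant level with both the glycan-free reference and the double mutant, under wild type, is cleaved and unglycosylated. One that trails its double mutant bears a glycan. Any gap between the double mutant and the glycan-free reference calls for the uncleaved reference, to tell signal retention from a charge effect.

Finally, she adds Endo H. Wild type should descend to roughly the position of an unglycosylated variant. The variant itself will descend only if it is glycosylated.

Answer 3. If the glycan was lost, her original pair differs in two ways. She should verify binding and secretion of the glycan-free reference, then compare it with the double mutant. Matching the backgrounds matters because deleting a nearby glycosylation site can increase receptor crosslinking by itself. In cells, she must check glycosylation afresh.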